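Products that go uncleared can end up governing the process that made them.

When flowing diazonium and iodide solutions coat graphite, very slow flow yields a thinner film than moderate flow. Iodine formed along the way probably builds up and intercepts the radicals needed for growth.

Likewise, a platinum and nickel glucose electrode weakens over successive scans, possibly because its product, gluconate, occupies the nickel. This buildup would be on a surface, and a gentle negative voltage between readings counters the decline.

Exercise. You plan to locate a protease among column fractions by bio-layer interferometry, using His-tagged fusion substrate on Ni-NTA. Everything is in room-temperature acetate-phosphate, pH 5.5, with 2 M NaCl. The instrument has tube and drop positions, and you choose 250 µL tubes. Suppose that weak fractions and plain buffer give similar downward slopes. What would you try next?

Solution. Ask what leaves the surface and where it goes. The counterpart of iodine and gluconate is intact substrate loosened by acid. A tube lets it disperse, creating a decline that obscures weak fractions. Here, unlike in those cases, you should let it accumulate.

At pH 5.5, substrate that leaches in a tube shows essentially no net loss in a 4 µL drop, probably because it rebinds. Untagged cleavage fragments still depart. Wash for 60 seconds in the tube, then for 30 seconds in a fresh drop, expecting a level trace. Replace the drop with 4 µL of fraction, and compare its initial slope with that of a buffer drop.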